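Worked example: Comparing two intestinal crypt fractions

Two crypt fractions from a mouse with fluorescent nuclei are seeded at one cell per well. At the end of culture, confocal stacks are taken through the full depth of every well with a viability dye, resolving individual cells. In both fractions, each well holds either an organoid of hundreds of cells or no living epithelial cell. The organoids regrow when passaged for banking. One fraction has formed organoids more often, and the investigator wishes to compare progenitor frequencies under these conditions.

Divide the number of wells with organoids by the number seeded, and compare the fractions directly. Give confidence intervals, and repeat with independent mice before generalising.

Organoid counts become misleading when a population makes living clones too small to be seen. Productive wells are then scored as empty, and a difference in clone size appears to be a difference in frequency. In that case every well, however bare it looks, has to be replated in a secondary colony assay.

Here the stacks would have revealed even one surviving epithelial cell, and the wells without organoids contain none. Neither fraction has a hidden class of small clones, so replating the negative wells would recover nothing. Regrowth on passage also shows that the structures counted contain cells capable of further growth. The ordinary count therefore answers the question.

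State the result as the frequency of cells that found organoids in this medium. As with any culture assay, it need not equal their activity in the animal, and it does not by itself establish that they are stem cells.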